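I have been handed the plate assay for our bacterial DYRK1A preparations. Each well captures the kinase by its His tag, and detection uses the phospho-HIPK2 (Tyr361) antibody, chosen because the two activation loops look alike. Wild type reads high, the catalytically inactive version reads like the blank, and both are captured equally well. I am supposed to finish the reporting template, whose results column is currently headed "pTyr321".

What does that blank-looking well tell me? Inactive kinase lacks every autophosphorylation site, so binding to any phosphotyrosine would give this contrast. Similar loops are no guarantee: on blots, this antibody also recognizes bacterially expressed DYRK1A-Y321F. Moving to a plate gives me no reason to trust it more.

I will head the column "tyrosine autophosphorylation" and add matched Y321F wells. If they retain signal, the assay is not site-specific. If they lose it, I need a general phosphotyrosine antibody to show that Y321F still autophosphorylates elsewhere before I name the residue.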